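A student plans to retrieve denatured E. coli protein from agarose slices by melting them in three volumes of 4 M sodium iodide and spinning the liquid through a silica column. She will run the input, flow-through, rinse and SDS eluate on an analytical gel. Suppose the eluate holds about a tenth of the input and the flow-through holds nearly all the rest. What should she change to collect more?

Strengthen binding by raising the sodium iodide concentration and adding sodium chloride. This follows from accounting for the protein. Whatever is loaded must run through, leave in the rinse, elute or remain unaccounted for, so:

Unaccounted protein = input − flow-through − rinse − eluate.

When that remainder is large, with little protein in any collected fraction, the material has probably bound and failed to elute. That is the pattern for which a thiol reductant in the dissolving buffer substantially improves recovery.

Here, the flow-through and eluate together add up to almost the whole input, so the remainder is close to zero. The lost protein is in the collection tube, and even perfect elution could add very little. Reductant raises yield without cutting flow-through loss, so it does not address this shortfall.

Her mixture is only about 3 M in iodide once the gel is included. She should dissolve each volume of gel in 10 volumes of 7.5 M NaI plus 4 volumes of 3.75 M NaCl, reaching 5 M and 1 M, and run the fractions again.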